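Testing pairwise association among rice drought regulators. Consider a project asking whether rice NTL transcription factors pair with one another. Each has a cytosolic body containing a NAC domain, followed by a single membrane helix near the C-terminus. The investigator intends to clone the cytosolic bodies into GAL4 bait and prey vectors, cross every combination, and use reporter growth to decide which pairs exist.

Convention removes membrane helices to suit the nuclear reporters, but this can also remove interactions. Anchored lettuce LsNAC069 gives selective GAL4 signals, whereas its soluble fragment misses partners verified in plant cells. If its anchor region serves as a binding surface, relatives such as the rice NTLs might use theirs similarly. Build full-length baits and preys with N-terminal GAL4 domains and native stops, plus matching preys ending just before the helix. Check expression, and include empty-vector and unrelated-protein controls. Test every rice pair with anchors intact before recording it as negative.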